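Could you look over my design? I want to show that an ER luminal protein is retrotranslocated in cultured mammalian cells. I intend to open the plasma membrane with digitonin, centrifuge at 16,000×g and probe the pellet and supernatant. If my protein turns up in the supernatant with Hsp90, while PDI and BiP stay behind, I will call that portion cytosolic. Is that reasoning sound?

Not yet. That supernatant can hold small membranes carrying your protein, and PDI and BiP cannot reveal membranes that lack them. Your band therefore gives only an upper bound on the free protein extracted.

Save an aliquot, then centrifuge the rest at 100,000×g for 30 minutes at 4°C. Probe equal cell equivalents of every fraction, adding the membrane protein ERGIC-53 to your panel. The cleared liquid should keep Hsp90 and lack ERGIC-53, PDI and BiP. If an appreciable share of your protein sediments, keep this spin and quantify only what stays soluble.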